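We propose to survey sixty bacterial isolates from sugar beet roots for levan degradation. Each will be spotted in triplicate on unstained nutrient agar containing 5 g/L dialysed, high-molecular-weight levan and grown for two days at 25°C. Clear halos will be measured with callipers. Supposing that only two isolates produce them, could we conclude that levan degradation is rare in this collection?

Review: That conclusion assumes that every active organism also achieves one particular visible effect. Where the effect takes more than the activity alone, the count comes out too low. Immunologists see this when T cells recognise normal cells yet make almost no TNFα, probably because producing that cytokine takes a stronger stimulus.

Here an isolate must digest levan far enough to clear it. Partial degraders would be scored negative in all three replicates, making the trait seem rarer than it is.

Endo-levanase can actually increase cloudiness. One such enzyme gives a wide turbid halo when expressed in E. coli, and a clear centre surrounded by turbidity when applied pure and concentrated. For your isolates this is only a suspicion, so please pilot the scoring. Record both changes as candidate positives, melt plugs at 100°C, and test 0.5 µL by thin-layer chromatography, including agar beneath several apparent negatives. An oligosaccharide ladder absent from uninoculated agar would support endo-cleavage, whatever the halo looks like.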